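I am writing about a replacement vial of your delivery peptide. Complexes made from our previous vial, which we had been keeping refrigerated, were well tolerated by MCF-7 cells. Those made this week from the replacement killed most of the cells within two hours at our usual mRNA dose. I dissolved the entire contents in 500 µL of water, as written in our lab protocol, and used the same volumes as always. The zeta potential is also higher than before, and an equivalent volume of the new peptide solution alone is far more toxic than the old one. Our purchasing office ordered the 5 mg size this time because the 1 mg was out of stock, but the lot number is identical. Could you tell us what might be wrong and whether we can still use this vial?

The most likely explanation is that your new stock is five times too concentrated, and the vial should be perfectly usable. Dissolving 1 mg in 500 µL gives 2 mg/mL, whereas 5 mg gives 10 mg/mL. Your usual volumes would therefore have supplied five times as much peptide, which accounts for the higher zeta potential, the rapid cell death and the greater toxicity of the peptide alone.

Please confirm that your protocol was written for the 1 mg size. If so, check that the new solution is clear and well mixed, then dilute one part with four parts nuclease-free water, for example 100 µL plus 400 µL. If you have weighed or adjusted anything differently between vials, allow for that as well. Discard any remaining complexes and prepare fresh ones with your usual volumes. We suggest freezing the stock in single-use aliquots in low-binding tubes at −20 °C or below.

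Before your next full experiment, run a small plate with untreated cells, diluted peptide alone and fresh complexes, including the old stock if any remains. Check the cells at two hours, then viability and expression at 24 hours. The zeta potential should also return to around its previous value when measured in the same buffer.

If the diluted stock is still somewhat harsher, the old solution may have lost activity during refrigeration, so that your usual volume contained less active peptide than intended. In that case, try half, three quarters and all of your usual peptide volume at a fixed mRNA dose, and keep the lowest amount that gives good expression. Should marked toxicity persist, please send us the lot number and these results so that we can investigate.

It is also worth changing the protocol to read "dissolve to 2 mg/mL", so that a different pack size cannot cause this again.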